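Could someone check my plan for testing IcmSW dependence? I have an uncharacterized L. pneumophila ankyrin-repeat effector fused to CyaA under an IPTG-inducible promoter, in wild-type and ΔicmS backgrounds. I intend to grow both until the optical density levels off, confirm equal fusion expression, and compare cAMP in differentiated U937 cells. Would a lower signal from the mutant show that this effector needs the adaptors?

Not with that harvest. As ΔicmS cells enter stationary phase, they degrade the coupling protein DotL, so export falls even for adaptor-independent effectors. The wild type keeps its DotL, which is why matching phase and expression cannot save the comparison.

Dot/Icm already works in growing cells. Add IPTG in early exponential phase, induce for about 2.5 hours, and harvest both strains in late exponential phase, before the mutant's DotL declines on a blot. Include RalF, which should be exported about equally by both. If it drops despite equal expression, harvest earlier.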